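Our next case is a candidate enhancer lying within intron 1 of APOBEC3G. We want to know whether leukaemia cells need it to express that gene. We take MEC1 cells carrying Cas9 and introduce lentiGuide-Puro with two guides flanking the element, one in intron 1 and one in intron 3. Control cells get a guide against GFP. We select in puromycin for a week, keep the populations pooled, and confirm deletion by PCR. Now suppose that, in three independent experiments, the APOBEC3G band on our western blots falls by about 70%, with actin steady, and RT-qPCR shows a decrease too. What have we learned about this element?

We first need to map what lies between our cuts. With one guide in intron 1 and the other in intron 3, we remove exons 2 and 3 along with the candidate enhancer. These are coding exons, so a deleted allele cannot make normal APOBEC3G, whether or not the element does anything.

We would therefore expect the band to fall in either case, with the remaining 30% plausibly coming from intact alleles in our pool. The RT-qPCR does not separate the explanations, because the deletion may remove a primer site or leave an abnormal transcript that is degraded. Our three repeats and steady actin show only that the loss is reproducible and not due to loading.

To test the element, we would place both guides within intron 1, clear of the splice sites and branch point, then check that splicing is normal and measure expression again. As it stands, we have knocked out part of the gene, and have not learned whether its expression needs this element.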